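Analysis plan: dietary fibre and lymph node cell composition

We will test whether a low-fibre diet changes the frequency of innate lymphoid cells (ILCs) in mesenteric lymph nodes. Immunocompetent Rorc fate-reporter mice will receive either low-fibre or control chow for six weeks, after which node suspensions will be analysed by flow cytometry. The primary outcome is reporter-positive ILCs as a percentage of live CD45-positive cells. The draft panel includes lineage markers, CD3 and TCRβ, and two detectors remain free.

The conventional choice would be to count every lineage-negative, CD3-negative, TCRβ-negative, reporter-positive event. However, αβ T cells share the reporter and can lose surface CD3 and receptor together. They can form half or more of such a gate, so a dietary effect on T cells could masquerade as an ILC effect.

We will therefore assign a free detector to CD5, which these T cells retain. Within the live, single, CD45-positive cells meeting the criteria above, only CD5-negative events will count as ILCs. A fluorescence-minus-one control and each sample's T cells will define the boundary.

For each mouse, we will measure the gate's CD5-positive fraction, f, and calculate the outcome as apparent frequency × (1 − f). Diets will be compared on this corrected value, and CD5 plots will accompany the results.

Supporting evidence is limited and comes from other tissues. We will therefore sort both CD5 fractions and compare Trac and Trdc transcripts by quantitative PCR against αβ T cell, γδ T cell and non-T-cell controls. Any claim about current ILC3s will also require RORγt staining.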